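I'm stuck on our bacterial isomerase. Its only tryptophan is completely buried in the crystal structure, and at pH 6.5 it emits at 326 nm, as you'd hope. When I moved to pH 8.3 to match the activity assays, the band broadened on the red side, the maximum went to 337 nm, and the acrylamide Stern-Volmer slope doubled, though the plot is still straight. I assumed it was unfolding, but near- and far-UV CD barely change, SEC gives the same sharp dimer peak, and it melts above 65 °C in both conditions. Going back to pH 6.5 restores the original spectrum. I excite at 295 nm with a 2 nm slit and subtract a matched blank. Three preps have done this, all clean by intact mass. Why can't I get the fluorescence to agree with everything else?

Your results can all be right. I'd first suspect a second emitter, tyrosinate. Free tyrosine has a pKa near 10.5, but some protein tyrosines ionise near pH 8, then absorb at 295 nm and emit at 340 to 345 nm. That could reversibly broaden the band and change the slope while your tryptophan stays buried. Blanks won't remove it, and mixtures often give straight Stern-Volmer plots.

To find out, replace the tryptophan with phenylalanine and measure at both pH values with matched concentration and settings. If it emits at 8.3, titrate its absorbance at 295 nm against pH alongside free tyrosine. A rise near pH 8 supports tyrosinate, provided the variant is pure and folded. Subtracting its spectrum is only approximate, so to isolate the site, incorporate 7-azatryptophan using a tryptophan auxotroph, excite at 310 nm and detect near 380 nm. Check that activity survives and unlabelled protein gives no band.

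If the variant barely emits, consider a local, reversible opening near the tryptophan, where a bright minority could shift the emission while barely changing CD. Alternatively, a more exposed conformer is always present but is quenched at pH 6.5, typically by a protonated histidine.

Meanwhile, overlay your unnormalised spectra at equal concentration. Added red with unchanged blue favours tyrosinate or relief of quenching. Losing blue suggests a population shift, though tyrosinate can also quench tryptophan. Then compare acrylamide slopes at 320 and 360 nm, where stronger quenching on the red side supports a mixture. Lifetimes would show how much of the doubling reflects accessibility.

Next, titrate from pH 6 to 9 at constant ionic strength, overlapping buffers to exclude a buffer effect, and mutate any candidate tyrosine or nearby histidine or cysteine that fits the pKa. Measure activity alongside, since you may be seeing the enzyme's working state.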